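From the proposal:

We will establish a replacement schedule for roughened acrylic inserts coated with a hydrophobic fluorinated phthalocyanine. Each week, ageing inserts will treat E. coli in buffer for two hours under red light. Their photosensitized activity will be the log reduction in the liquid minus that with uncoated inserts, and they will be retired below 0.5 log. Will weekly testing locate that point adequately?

Review: The retirement date rests on a blank whose surface differs from the product's. When a blank causes losses that the test is spared, subtraction hides real activity. Assays of red cell bursting suffer this way, because plain buffer can burst more cells than buffer containing a harmless protein, which probably protects them. Your uncoated inserts are that plain buffer, so working inserts could be discarded early however often you test.

Bare roughened acrylic can remove nearly half the cells, probably by adhesion, and this coating can almost eliminate that loss. Please run coated and uncoated inserts both lit and dark, in triplicate. Apply the threshold to the coated lit-minus-dark log reduction, less the corresponding uncoated difference. Weekly testing is a reasonable start, but repeat the coated dark run each time, since worn or fouled inserts may behave differently.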